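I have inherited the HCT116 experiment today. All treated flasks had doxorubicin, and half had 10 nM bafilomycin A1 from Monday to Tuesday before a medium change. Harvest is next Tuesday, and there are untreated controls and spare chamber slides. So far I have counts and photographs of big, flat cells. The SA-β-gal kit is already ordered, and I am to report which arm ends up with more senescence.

I should score DNA content, size and arrest, and leave SA-β-gal outside my definition. A week after washout, bafilomycin may still suppress that lysosomal stain almost completely, and I would mistake pale cells for lost ones. I will use propidium iodide to count single cells above 4C, as a fraction and per flask. On slides, I will count enlarged, p21-positive cells that take up no EdU over 24 hours. The evidence is narrow, so I will check my score against the kit in the doxorubicin-only arm.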